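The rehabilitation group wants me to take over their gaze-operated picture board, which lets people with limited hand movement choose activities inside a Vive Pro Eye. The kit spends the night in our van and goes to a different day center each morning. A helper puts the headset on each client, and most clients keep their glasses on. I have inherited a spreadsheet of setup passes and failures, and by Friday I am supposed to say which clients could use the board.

I can't call anyone unsuitable from that spreadsheet yet. A van-cold headset invites condensation, and sliding it over glasses can jam its rubber flaps across the infrared emitters without the client noticing anything missing.

My first job is therefore another attempt. I'll bring the kit indoors early, let it warm until it stays mist-free, and show helpers how to keep the flaps turned down, clear of the lenses. Calibration should usually succeed, though only informal observation supports these fixes. Glasses will still make pointing less exact and less steady, so I'll check each client on the actual pictures.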